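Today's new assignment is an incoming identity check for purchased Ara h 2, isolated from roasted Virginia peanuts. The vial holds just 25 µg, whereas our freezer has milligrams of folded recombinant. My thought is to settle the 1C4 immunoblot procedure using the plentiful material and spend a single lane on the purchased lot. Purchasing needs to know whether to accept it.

On reflection, practicing on recombinant cannot establish the right buffer, because 1C4 sees that form whether or not it is reduced. The roasted-peanut form may give nothing until its disulfides are broken, so I could reject an authentic lot. Preserving the fold would be misguided here, however well the antibody performs in ELISA.

My 2 µg aliquot therefore gets SDS buffer with 75 mM final DTT and ten minutes at 95 °C. I will judge the procedure by that lane, looking for two isoforms at roughly 16–18 kDa.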